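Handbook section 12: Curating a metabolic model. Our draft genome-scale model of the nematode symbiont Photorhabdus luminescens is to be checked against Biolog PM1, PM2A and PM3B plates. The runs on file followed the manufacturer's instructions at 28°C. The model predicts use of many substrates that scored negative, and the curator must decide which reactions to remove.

1. Delete nothing yet. The standard inoculating fluid, IF-0a, reportedly inhibits Photorhabdus growth and respiration, so false negatives could cost you real pathways.
2. Repeat the plates in ammonium-free M9: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye Mix A. This replacement matters most.
3. Give carbon plates 0.05% w/v Casamino Acids, because tested strains could not use inorganic nitrogen. Give PM3B 20 mM D-mannose instead, so that each well supplies the only nitrogen.
4. Adjust cells to 85% transmittance, dilute 1:100 and load 100 µL per well in triplicate. Record for 48 hours at 28°C to capture slow responses.
5. Compare both fluids on our strain, since the evidence comes from one laboratory. Match dye and density, and include both supplements, so that weaker color implicates the fluid.
6. Curate from the new curves, accepting substrates that consistently exceed the negative control. Confirm growth separately, because the dye reports respiration.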